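Inhibitors are used to trace where membrane-damaging amyloid clusters originate, whether on existing fibrils or from free protein. Blocking the fibril route should remove only its products. However, an inhibitor that also disarms completed clusters erases activity from the other route, and fibrils receive the credit.

Embryologists face a similar difficulty with Smad6, used to inhibit BMP signalling in sea urchins. Just above its selective dose, it also suppresses responses to a second signal, Nodal, probably because their machinery is related. The resulting tissue changes exaggerate BMP's role. In each case, one intervention alters two contributors to a single observation.

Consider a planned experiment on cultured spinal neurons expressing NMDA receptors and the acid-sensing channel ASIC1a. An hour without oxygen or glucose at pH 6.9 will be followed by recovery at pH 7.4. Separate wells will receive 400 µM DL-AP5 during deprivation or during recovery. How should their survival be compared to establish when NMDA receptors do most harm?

The comparison equates a drug's timing with its target's timing. NMDA receptors stand where the fibril route and BMP stood, while ASIC1a corresponds to the finished clusters and Nodal. Two differences matter: this bystander is enhanced, and only during the acidic period. Early protection could therefore be understated, making receptor injury seem to come later than it does. In spinal cultures, this is a prediction to test.

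The L-isomer of AP5 potentiates ASIC1a in mild acid, as several glutamate receptor agonists do. Lowering the dose, as with Smad6, is no assured cure, so use 50 µM pure D-AP5. Because even non-potentiating blockers can raise glutamate during deprivation and aggravate ASIC-dependent death, measure glutamate and give each period four groups: vehicle, D-AP5, the ASIC1a inhibitor psalmotoxin-1 at 100 ng/mL, and both drugs. Compare D-AP5's benefit with and without ASIC1a inhibition before ranking the periods.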